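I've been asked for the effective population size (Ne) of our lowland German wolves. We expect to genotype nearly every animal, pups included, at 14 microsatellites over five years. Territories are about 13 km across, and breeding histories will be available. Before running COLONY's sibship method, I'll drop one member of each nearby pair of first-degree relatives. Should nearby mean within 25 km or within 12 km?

I'm setting the reach of a filter on a sample that is almost the whole population. The clustering I want to correct, pups living with their parents, ends at about the territory boundary.

A filter that reaches past its target starts discarding legitimate observations. It changes both the size and the composition of the sample, so I can't assume that more filtering just gives more correction.

Here, 25 km reaches into the neighbouring packs. On paper, fewer siblings should mean a higher Ne. In nearly fully genotyped wolves, however, going from 10 to 25 km can lower the estimate by around 40%. That rests on one population, and nobody knows why it happens. Losing settled breeders next door might matter, as might a smaller sample with so few markers. My design is close enough that I'd risk reporting much faster genetic drift than these wolves really face.

So I'll take 12 km, about one territory. I'll choose the first-degree threshold by simulating pairs from our allele frequencies, thin, and run the full-likelihood method. I'll also report runs at 10, 15 and 25 km, each with its sample size.

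The breeding histories give me an independent check: Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, and k and V are the mean and variance of lifetime offspring that establish territories, from completed lives only. That should come out near the number of packs, and I'll keep 12 km if it tracks this benchmark.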